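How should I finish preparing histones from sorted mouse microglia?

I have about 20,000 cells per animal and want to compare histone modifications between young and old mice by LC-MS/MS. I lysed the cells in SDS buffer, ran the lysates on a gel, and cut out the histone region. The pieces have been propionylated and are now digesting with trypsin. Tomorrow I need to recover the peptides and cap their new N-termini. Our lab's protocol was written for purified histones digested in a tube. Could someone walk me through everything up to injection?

Best answer: Cap them with phenyl isocyanate (PIC), using 3 µl of fresh 5% stock per 10 µl of buffered peptides for 90 minutes at 37 °C.

Your protocol probably specifies 1% for 60 minutes. That leaves an appreciable share of gel-extracted peptides unlabeled, dividing their signal between two forms and potentially hiding rare marks. Don't assume that extra time alone will compensate.

1. Extract the pieces with 50% and then 100% acetonitrile. Leave out formic acid, which impairs labeling.
2. Concentrate the pooled extracts to below 3 µl and make up to 9 µl with water. Add 1 µl of 1 M triethylammonium bicarbonate to reach pH 8.5.
3. Just before use, mix 5 µl of PIC with 95 µl of acetonitrile. Work in a fume hood, since PIC is toxic to inhale.
4. Add 3 µl, giving about 105 mM, and incubate for 90 minutes at 37 °C.
5. Add 8 µl of 1% trifluoroacetic acid, dilute the acetonitrile, and desalt.
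6. The peptides are now more hydrophobic, so start with a 50-minute gradient of 10–45% B, where B is 80% acetonitrile with 0.1% formic acid.

Take a spare band through this first. Search with N-terminal PIC (+119.0371 Da) as a variable modification, because fixing it hides failures. For several abundant peptides, calculate labeled area ÷ (labeled area + unlabeled area). This is only a comparative index, as the forms ionize differently and short unlabeled peptides can go undetected. If much remains unlabeled, check pH and reagent freshness, then adjust concentration and time separately. The conditions come from a single laboratory, so confirm the benefit in your hands.

Finally, 20,000 cells should give you many common marks, but full coverage of the H3K27/H3K36 peptide takes roughly 100,000, however good the labeling is.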